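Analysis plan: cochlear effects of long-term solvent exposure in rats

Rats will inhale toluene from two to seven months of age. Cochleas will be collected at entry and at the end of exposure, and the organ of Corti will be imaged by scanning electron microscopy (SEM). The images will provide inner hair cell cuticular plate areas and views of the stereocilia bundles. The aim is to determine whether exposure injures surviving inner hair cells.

The primary comparison will be with unexposed seven-month-old rats. In one FVB/NJ mouse colony, wild-type plates enlarge and acquire a knob by four months, when SEM area cannot distinguish them from swollen plates in diap3 overexpressors. The cause is unresolved, and the change is not established in rats. If it occurs here, comparison with entry animals would count it as solvent injury.

1. Each age and exposure group will supply at least three cochleas, matched for source, preparation, cochlear location and viewing angle.
2. Enlarged plates and fused bundles will be reported as separate fractions of cells examined.
3. A blinded reader will apply the damage criteria to unexposed rats of both ages. Few flagged plates at either age will permit ordinary scoring. Many flagged young plates will prompt a review of criteria and preparation, then rescoring.
4. Frequent flags confined to older controls will indicate an age-related change without explaining it. Plate interiors will then be compared between the seven-month groups by transmission electron microscopy of position-matched radial sections, although its ability to separate such groups is unproven.

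In that last case, enlargement alone will not be reported as injury.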